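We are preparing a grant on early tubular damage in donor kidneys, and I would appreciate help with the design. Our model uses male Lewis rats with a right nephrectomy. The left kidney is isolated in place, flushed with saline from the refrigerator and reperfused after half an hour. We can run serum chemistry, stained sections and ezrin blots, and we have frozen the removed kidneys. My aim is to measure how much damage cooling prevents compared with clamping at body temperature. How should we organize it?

The customary design treats cold saline as protection and warm clamping as injury, but at 30 minutes that ranking can reverse. Clamping alone is mild, and necrosis clears by about day 5. Saline-flushed kidneys can have a higher creatinine peak and still be damaged then. Your two groups would also confound temperature with fluid, and fluid matters more.

First, adopt histidine-tryptophan-ketoglutarate (HTK) preservation solution at 4 °C as your preferred flush. Then test saline and HTK at both 4 and 15 °C. Expect saline to be about equally harmful at either temperature, and HTK to be gentler, most clearly at 4 °C.

Second, add shams, unflushed clamping, and a group whose vessels are opened and repaired without flushing, since the repair may itself cause injury. Hold ischemia at 30 minutes in all but the shams.

Third, pilot saline against clamping to obtain the day 1 creatinine difference, d, and standard deviation, s. Allow 16(s/d)² + 1 rats per group for 80% power at two-sided α = 0.05. If s were three quarters of d, that would mean ten, before losses and tissue collection.

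Fourth, assay creatinine and urea before surgery and on days 1, 3 and 5. Grade necrosis on the same three days, relying most on the later two, when unflushed kidneys are healing.

Fifth, express ezrin relative to each rat's removed kidney, with protein disulfide isomerase as the loading control, because chilling may affect actin and tubulin. Expect roughly a third to be lost after flushing, without assuming this causes the injury.

Finally, verify normal shams and improving clamp-only rats by day 3. Compare the fluids under identical surgery before attributing poor function to the operator.

This advice rests on little evidence, and other laboratories' findings are mixed, so let your pilot test it. Avoid promising that HTK beats no flush, or extrapolating to longer ischemia, actual transplants or humans.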